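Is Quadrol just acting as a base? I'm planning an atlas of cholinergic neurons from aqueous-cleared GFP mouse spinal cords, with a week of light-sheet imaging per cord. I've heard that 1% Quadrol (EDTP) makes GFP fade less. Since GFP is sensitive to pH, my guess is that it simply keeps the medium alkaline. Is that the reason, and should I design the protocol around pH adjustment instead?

The effect is real, but nobody has established its cause. In cleared mouse cord, GFP fades visibly less with EDTP and appears constant through about a week of tiling. In plain medium, later regions come out dimmer, which your atlas could misrepresent as weaker reporter expression.

Your pH idea is one possibility. However, EDTP still helps in a solution that already contains plenty of the base triethanolamine. That doesn't exclude a role for pH, but you have no assurance that adjusting it would give the same protection.

Plan around the additive itself. Remove lipids, then equilibrate the cords in a solution containing, by weight, 1% EDTP, 10% triethanolamine, 25% urea, and 22.5% each of sucrose and antipyrine. Check specimen size and refractive index in that mixture, and illuminate sparingly because some bleaching remains. A reformulated medium would need its own fading comparison, using slices with and without EDTP.

For your atlas, keep this recipe and use it both for index matching and for making the 2% agarose mount.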